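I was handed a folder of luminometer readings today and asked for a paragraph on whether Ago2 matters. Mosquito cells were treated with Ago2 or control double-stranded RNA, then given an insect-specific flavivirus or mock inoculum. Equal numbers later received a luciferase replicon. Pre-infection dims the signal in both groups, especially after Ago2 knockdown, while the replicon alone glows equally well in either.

Most people would compare fold reductions and declare Ago2 unnecessary. But weakening RNA interference may let the first virus damage cells, and failing cells make little luciferase. That could mask a lost exclusion mechanism. Equal plating and replicon-only controls would both miss it.

I need wells given just the first virus, followed to reading day with microscopy and MTT. For each RNA treatment, I will calculate 100 × infected signal / mock signal. Unless both groups prove comparably healthy, my paragraph must leave Ago2's role open and name damage as the leading explanation.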